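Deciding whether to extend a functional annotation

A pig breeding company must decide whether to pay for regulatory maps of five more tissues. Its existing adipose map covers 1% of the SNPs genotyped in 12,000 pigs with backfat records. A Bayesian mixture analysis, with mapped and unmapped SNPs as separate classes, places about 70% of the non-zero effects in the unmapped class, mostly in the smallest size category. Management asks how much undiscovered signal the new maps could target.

The telling detail is that the outside effects are tiny and sit in a class 99 times larger than the map. Such effects are poorly located, and BayesRC can assign them to linked, non-causal markers. A complete map may leak only a small share of its effects, or most of them. The 70% therefore cannot yet justify or rule out the purchase.

Before budgeting, simulate backfat on the company's genotypes with matching heritability, sample size and classes. Confine causal variants to the adipose map, then place successively larger fractions beyond it. Refit replicates and give management every scenario that reproduces the observed counts by class and component.

If the confined scenario fits, the counts provide no case for more tissues, although the map may still be incomplete. If only substantial outside fractions fit, there is evidence of signal to pursue. Well-supported large effects weakly linked to mapped SNPs strengthen that case. Where the aim is better selection, also compare validation accuracy with an unclassified model, because an enriched annotation may add no accuracy.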